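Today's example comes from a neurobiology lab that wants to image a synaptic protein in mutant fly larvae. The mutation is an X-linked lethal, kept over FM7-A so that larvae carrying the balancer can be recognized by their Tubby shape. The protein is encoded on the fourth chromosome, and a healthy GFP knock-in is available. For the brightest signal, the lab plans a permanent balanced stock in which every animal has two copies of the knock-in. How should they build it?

A fly geneticist would stop at the name FM7-A. That balancer is an X;4 translocation, with its essential X tip and rDNA attached to an unmarked fourth chromosome. Two knock-in fourths leave that piece out, so the balancer males die, and this stock has no other fathers. Even the intermediate crosses need not give Mendelian ratios for X or fourth-chromosome markers. So first rebalance the lethal over a fluorescent FM7c. Then make the knock-in homozygous, which also clears out the hidden piece, and sort larvae by the balancer's fluorescence.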